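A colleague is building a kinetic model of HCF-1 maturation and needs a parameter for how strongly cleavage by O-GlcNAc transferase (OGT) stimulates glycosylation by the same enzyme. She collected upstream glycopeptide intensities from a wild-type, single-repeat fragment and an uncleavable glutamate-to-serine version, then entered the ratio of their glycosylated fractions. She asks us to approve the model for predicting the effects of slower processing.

The predictions should wait, because this ratio could encode stimulation that does not exist. Replacing that glutamate itself depresses upstream glycosylation, probably because OGT lingers on the uncleavable repeat.

She should estimate the parameter again using a docking-defective repeat, with glutamate retained and threonines 17, 19, 21 and 22 mutated to alanine, and cross-check with a repeat deletion. If both remain uncut yet are glycosylated like wild type, she should drop the stimulation term. The artifact's magnitude is too uncertain for a correction factor, so she needs replicated measurements of these constructs.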